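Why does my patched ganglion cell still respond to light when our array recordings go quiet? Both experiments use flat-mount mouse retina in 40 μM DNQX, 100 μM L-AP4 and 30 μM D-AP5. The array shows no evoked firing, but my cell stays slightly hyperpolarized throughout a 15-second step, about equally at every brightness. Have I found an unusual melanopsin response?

Wash in 1 μM ACET, a GluK1 kainate antagonist, and repeat those steps while recording voltage. Your cocktail can leave the OFF pathway partly active, so light removes residual excitation, sometimes with a burst at offset. Arrays detect spikes and can miss this small hyperpolarization.

If ACET largely flattens the trace, OFF leakage is the likely explanation. Melanopsin would depolarize the cell slowly, scale with brightness and persist in ACET. Experience varies between labs, so test this yourself, including equally long recordings without ACET to exclude delayed action of your original drugs.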